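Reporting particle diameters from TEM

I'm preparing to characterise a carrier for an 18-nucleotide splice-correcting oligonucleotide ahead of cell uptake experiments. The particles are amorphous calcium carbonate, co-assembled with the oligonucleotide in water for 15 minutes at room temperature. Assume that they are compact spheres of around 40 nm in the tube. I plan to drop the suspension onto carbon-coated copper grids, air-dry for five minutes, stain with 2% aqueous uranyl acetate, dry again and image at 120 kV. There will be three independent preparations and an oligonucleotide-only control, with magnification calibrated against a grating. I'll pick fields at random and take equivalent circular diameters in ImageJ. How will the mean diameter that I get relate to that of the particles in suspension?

Negative staining surrounds a particle with a heavy-metal solution that dries into an electron-dense cast. The outline gives the true size only if the particle survives contact with that solution. Aqueous 2% uranyl acetate is acidic, at roughly pH 4–4.5, and uranyl ions bind carbonate strongly. Amorphous calcium carbonate is more soluble than the crystalline forms and dissolves readily in acid.

Is there enough stain to matter? A 5 µL drop at about 50 mM contains roughly 250 nmol of uranyl acetate. Even a generous microgram of mineral on the grid is only about 10 nmol, so the stain is in large excess. A 40 nm particle has so little material beneath its surface that it can dissolve within seconds, well inside a normal staining time. Drying it first will not protect it, and a short oligonucleotide is unlikely to form a sealed coat.

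Your mean diameter will therefore have no dependable relationship to the 40 nm particles in suspension. Expect them to be partly or wholly dissolved, leaving etched remnants, released oligonucleotide clumped by uranyl ions, and uranium-containing precipitates. Remnants would read small, while deposits could be smaller or larger, so even a mean near 40 nm could be coincidental.

The three preparations may agree well because they all undergo the same reaction. Calibration and random fields only ensure that you measure the products accurately, and the oligonucleotide-only control cannot reproduce artefacts that need calcium or carbonate.

Leave out the stain, since calcium carbonate gives enough contrast on its own at 120 kV. Blot promptly, rinse briefly with ethanol to limit crystallisation during drying, and image at low dose. Confirm that the objects contain calcium by EDS and remain amorphous by electron diffraction. For the size in suspension, use cryo-TEM, supported by dynamic light scattering at the same 15-minute time point.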